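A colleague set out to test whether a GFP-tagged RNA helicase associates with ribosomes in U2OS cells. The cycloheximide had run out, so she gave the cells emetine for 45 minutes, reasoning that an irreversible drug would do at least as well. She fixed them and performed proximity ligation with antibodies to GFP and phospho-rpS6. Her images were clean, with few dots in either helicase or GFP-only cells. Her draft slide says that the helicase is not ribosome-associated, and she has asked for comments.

The conclusion should wait, because the drug swap could explain the negative result. Irreversibility describes the elongation block and promises nothing about a ribosome's partners. Emetine can reduce a regulator's signal while inducing eIF2α phosphorylation, a sign that initiation has stopped. Cycloheximide can do the same at 200 µg/ml for an hour, so simply changing back is not enough.

She should run vehicle, her emetine treatment, and cycloheximide at 100 µg/ml for 15 minutes at 37 °C side by side, fixing without delay. For each drug, she should subtract the GFP-only dots per cell and divide by the similarly corrected vehicle count. Matching lysates should be probed for the helicase and for the phosphorylated and total forms of eIF2α and rpS6. A usable preservative gives a ratio close to one without raising eIF2α phosphorylation.

This behavior is known from just one protein, and her helicase may differ. If dots appear with vehicle and mild cycloheximide, however, the slide was describing an effect of emetine.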